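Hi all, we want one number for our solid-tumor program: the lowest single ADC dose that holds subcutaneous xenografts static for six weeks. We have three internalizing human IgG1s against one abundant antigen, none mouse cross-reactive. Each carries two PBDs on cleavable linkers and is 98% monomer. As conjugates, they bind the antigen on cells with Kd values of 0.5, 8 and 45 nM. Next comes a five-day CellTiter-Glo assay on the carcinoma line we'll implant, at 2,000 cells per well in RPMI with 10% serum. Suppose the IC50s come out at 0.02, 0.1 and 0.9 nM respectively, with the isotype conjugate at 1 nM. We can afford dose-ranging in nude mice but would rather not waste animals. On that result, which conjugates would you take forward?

The tempting choice is to keep the tightest binder and discard the 45 nM conjugate, which looks no better than the isotype. Payload loading and monomer content are matched, and none binds mouse antigen, so these offer no grounds for choosing.

Affinity alone could explain most of the ranking. Assuming simple equilibrium binding, the three IC50s correspond to about 4%, 1% and 2% receptor occupancy, giving no sign that the tightest binder kills better once bound. The isotype match could mean that the weakest delivers little through its antigen. However, the well bathes cells in either conjugate for five days, allowing nonspecific uptake or released PBD to kill, and targeted killing at a few percent occupancy would emerge near that same concentration. In a mouse, abundant antigen can retain even a modest binder in the tumor, whereas the isotype has no such retention. The match therefore does not establish failure.

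The cultured cells are also all directly accessible, while tumor cells lie at varying distances from vessels. PBD conjugates are typically dosed too low to saturate an abundant antigen. A tight, internalizing binder then risks being consumed near vessels, delivering excess payload there and sparing deeper cells. A weaker binder can travel farther, and six weeks of stasis depends on reaching those cells. Bystander diffusion of released PBD may narrow that advantage, but cannot be assumed to erase it. The ranking could thus flatten or reverse in vivo.

All three should go forward. To limit animal use, begin with small groups at one shared low dose, including an isotype conjugate arm, and reserve full dose-ranging for those giving durable, antigen-dependent control. Confidence is high that these IC50s cannot safely eliminate a candidate, but low as to which will need the smallest dose.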